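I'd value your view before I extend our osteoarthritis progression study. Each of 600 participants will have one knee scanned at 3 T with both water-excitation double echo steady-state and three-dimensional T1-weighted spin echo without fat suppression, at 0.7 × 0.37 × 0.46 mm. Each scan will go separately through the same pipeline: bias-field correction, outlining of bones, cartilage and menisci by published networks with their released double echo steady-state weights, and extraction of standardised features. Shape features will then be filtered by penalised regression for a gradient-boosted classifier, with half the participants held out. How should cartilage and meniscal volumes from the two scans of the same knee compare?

The knee and voxel size are the same, so I'd initially hope for matching volumes. But if I imagine this study going wrong with its validation apparently intact, I arrive at segmentation. Each volume is just a count of the voxels that a network labels, and these weights were learned on double echo steady-state (DESS) images.

In water-excitation DESS, marrow and fat are dark, cartilage is fairly bright and fluid is brighter. In unsuppressed T1 spin echo, marrow and fat are bright, cartilage is intermediate to dark and fluid is dark. The contrast between marrow and cartilage is reversed, and cartilage, fluid and meniscus become harder to separate. Bias-field correction removes only smooth shading, and standardising features cannot repair wrong outlines. I think major segmentation failure is very likely. The held-out half wouldn't identify the cause, since it shares the error, and faulty masks might retain enough information about knee size to predict something.

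I also wonder about chemical shift displacing marrow signal against thin cartilage. That could bias even good outlines, but it should be secondary to the networks failing to recognise the tissues.

I therefore expect poor agreement. DESS should give plausible volumes, while T1 will probably give fragmented, misplaced or nearly empty masks, with erratic and most likely smaller cartilage and meniscal volumes that no scaling factor will fix. Before extending, I'd compare both outputs with manual outlines in roughly twenty knees. Then I'd either use DESS alone or retrain for T1 using registered, manually corrected DESS masks, keeping test participants out of that training.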